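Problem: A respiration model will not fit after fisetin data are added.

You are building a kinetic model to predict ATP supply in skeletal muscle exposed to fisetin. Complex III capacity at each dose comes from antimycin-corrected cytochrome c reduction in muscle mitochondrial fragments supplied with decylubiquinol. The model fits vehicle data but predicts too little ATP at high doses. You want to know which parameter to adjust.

Possible cause: The capacity you entered may have fallen because its blank rose. Redox-active compounds such as fisetin can react with the assay substrates or ferry electrons between them. The correction assumes equal background with active and blocked enzyme, and competition for substrates can defeat that assumption even when blanks contain the same dose.

Remedy: Leave the parameters alone until you know which measured rate changed. The first three steps matter most.

1. Retrieve the initial uninhibited rate (T) and antimycin rate (B) for all doses and preparations. Recompute S = T − B.
2. Express each as a change from the corresponding vehicle, with confidence intervals across preparations. The identity ΔS = ΔT − ΔB shows the background's share.
3. Display all three dose curves in the main figure, sharing absolute units. Inhibition is supported when T declines and B holds. Interference is suspected when B grows and T holds. Both are possible when T declines and B grows. An imprecise ΔT is no evidence that T held.
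4. Where B grows, run mitochondria-free fisetin controls with cytochrome c only, quinol only, and both. Quiet controls cannot exclude a bypass that depends on the fragments.
5. Measure oxygen consumption or another independent readout, as real inhibition may lie beneath a side reaction.
6. Audit inputs measured with other acceptors. For example, a polyphenol can make a ferricyanide complex I assay unusable by causing NADH oxidation without enzyme.

Resolution: Keep the subtracted values if B is constant and enzyme-free controls show no fisetin effect, and seek the misfit elsewhere. If B accounts for the loss, do not model it as reduced capacity. Record that a higher insensitive rate lowered the sensitive rate, pointing to nonspecific electron transfer without demonstrating inhibition. This effect is sparsely documented, so establish its size and onset under your own conditions.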